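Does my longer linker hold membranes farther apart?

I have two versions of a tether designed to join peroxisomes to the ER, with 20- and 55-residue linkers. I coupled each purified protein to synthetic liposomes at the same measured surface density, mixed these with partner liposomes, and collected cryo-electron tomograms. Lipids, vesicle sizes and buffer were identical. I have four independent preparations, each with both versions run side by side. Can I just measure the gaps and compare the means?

In living cells, a comparison of two linkers can reflect several changes at once, because the linker can affect how well a tether reaches peroxisomes and where those peroxisomes end up. Native ACBD5 contacts can also mask differences between constructs. That is why a cellular comparison calls for matching on peroxisomal tether signal, checking position, and testing with ACBD5 both present and depleted.

You attached purified proteins to synthetic membranes at equal density. There is no targeting step to fail, no nucleus to cluster around, and no native tether to remove. Your direct comparison is the right one.

1. Code the tomograms so that whoever measures them cannot tell which protein is present.

2. Decide beforehand what counts as a contact. Make the rule generous enough to include wide gaps, and apply it to both samples.

3. Measure perpendicular to the facing membranes wherever both are clearly resolved. Use the same bilayer landmarks throughout, and average several positions to get one value per contact.

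4. Average the contacts for each tether within each preparation. Your sample size is the four preparations, however many vesicles you measure.

5. Subtract the short-linker mean from the long-linker mean in each preparation. Calculate t as the mean difference divided by its standard error, with three degrees of freedom. Here the standard error is the standard deviation of the differences divided by two.

6. Plot the pairs and give the mean difference in nanometers, plus or minus 3.18 standard errors for a 95% confidence interval.

If the interval lies above zero, you can say that the longer linker produces a wider gap between these liposomes. Do not be surprised if the difference is smaller than the fully extended lengths predict, since flexible linkers coil.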